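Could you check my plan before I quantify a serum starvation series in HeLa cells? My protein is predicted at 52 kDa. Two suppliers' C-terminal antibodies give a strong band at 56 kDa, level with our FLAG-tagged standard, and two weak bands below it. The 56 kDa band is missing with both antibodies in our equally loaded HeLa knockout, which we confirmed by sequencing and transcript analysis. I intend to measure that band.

Taking the strongest shared band beside a tagged standard is the usual approach, and it can fail when overlapping antibodies share an off-target and the tag slows the standard to the same height. However, your band disappears in a verified knockout, with your own antibodies and cell type. An unrelated protein would be expected to remain, so the assignment is settled.

Go ahead with the 56 kDa band. Use either antibody, keep exposures within the linear range, subtract background, normalize to total protein and compare biological replicates. You need no further identification controls.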